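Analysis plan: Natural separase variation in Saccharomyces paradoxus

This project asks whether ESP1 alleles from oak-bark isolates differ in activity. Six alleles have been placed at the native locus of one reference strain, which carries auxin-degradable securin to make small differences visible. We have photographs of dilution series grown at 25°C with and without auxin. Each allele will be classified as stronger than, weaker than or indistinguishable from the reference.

Good growth will not be assumed to mean strong separase, because partial securin depletion can make excess activity the growth limit. This behavior is known from one S. cerevisiae background and needs checking here.

We will first compare an extra low-copy reference ESP1 gene with empty vector, with and without auxin at a partly inhibitory dose. Only if the extra gene reduces growth specifically on auxin will better-growing alleles be classified as weaker and poorer-growing alleles as stronger. If it improves growth, we will reject that rule. If growth is unchanged, we will report differences without assigning activity.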